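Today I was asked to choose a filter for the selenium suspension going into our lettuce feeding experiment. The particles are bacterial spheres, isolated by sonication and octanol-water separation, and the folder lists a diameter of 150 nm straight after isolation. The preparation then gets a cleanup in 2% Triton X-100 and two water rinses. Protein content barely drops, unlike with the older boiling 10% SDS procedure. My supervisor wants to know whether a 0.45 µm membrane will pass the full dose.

That diameter predates the cleanup, and retained protein cannot vouch for it. Triton takes off less of the lipid-rich cap than boiling SDS but can leave more aggregates, which my filter could catch. Returning to SDS guarantees nothing, since size sometimes holds and sometimes grows, without a known explanation.

Experience differs among labs, so I need our own numbers. I'll compare both treatments with untreated material across three batches, assaying bound lipid, protein and carbohydrate, then separately checking aggregation by light scattering and electron microscopy. Only then will I choose a membrane and verify selenium recovery through it.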